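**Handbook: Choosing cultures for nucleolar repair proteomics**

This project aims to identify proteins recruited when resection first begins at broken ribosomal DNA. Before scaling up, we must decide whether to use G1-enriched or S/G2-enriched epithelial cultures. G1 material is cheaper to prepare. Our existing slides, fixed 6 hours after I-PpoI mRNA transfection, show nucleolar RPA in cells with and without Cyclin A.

Choose the culture from RPA staining at 1–2 hours, taken within a time course. The existing slides cannot show that G1 material is equivalent, because prompt resection occurs mainly in S/G2 and G1 follows from roughly 4 hours.

1. Fix coverslips 0, 1, 2, 4 and 6 hours after transfection. The expected window comes from just two human lines and needs checking in ours.
2. Compare early γH2AX across the Cyclin A groups, because uncut cells would also lack RPA.
3. Score internal and peripheral nucleolar RPA against an inactive-nuclease threshold, because foci can precede caps.
4. Plot the share of damaged cells that are RPA-positive in each group, so that untransfected cells do not dilute the result.
5. Confirm CtIP dependence and RPA2 Ser4/Ser8 phosphorylation, which tie the signal to resection.
6. If S/G2 leads, harvest S/G2 cultures at the first clearly positive time, since that captures initiation.
7. Keep any late G1 preparation separate. It may reflect breaks made persistent by recutting, although that explanation is untested.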